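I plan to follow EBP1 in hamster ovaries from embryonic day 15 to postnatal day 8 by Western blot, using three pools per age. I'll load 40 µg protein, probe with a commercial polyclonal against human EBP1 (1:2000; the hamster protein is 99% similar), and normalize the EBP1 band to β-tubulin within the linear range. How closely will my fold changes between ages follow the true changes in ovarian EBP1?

My first thought is whether the band I measure will really be EBP1, since a polyclonal could also bind other ovarian proteins. With 99% similarity, I expect good recognition of the hamster protein, although that says nothing about what else the antibody binds. The gel provides the main protection: I am measuring a band near 48 kDa, so binding elsewhere in the lane does not count. An unrelated protein would have to migrate at almost the same position and supply a substantial share of the signal. As a rough illustration, a constant contaminant contributing 10% of the starting band would make a true twofold fall look like a 1.8-fold fall. EBP1 is generally abundant in growing tissue, and nothing here suggests a contaminant large enough to change the pattern.

Next I consider the denominator. The ovary changes considerably over these ages, as oocytes are lost, somatic cells multiply and primordial follicles form. Any shift in β-tubulin per microgram of protein would pass inversely into my ratios. However, all these cells contain plenty of tubulin, so I expect modest drift, which would matter mainly for changes of roughly 20 to 30%. Equal loading lets me see an age trend in tubulin itself, particularly against a total protein stain. Tubulin also runs only slightly above EBP1, so I would use separate detection channels or probe EBP1 first.

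I therefore expect my fold changes to follow the true changes reasonably closely, in both direction and approximate size. With both signals in the linear range, changes of about twofold should be clear, while small differences may be lost in ordinary blot variation. I would go ahead as planned and report the result as relative EBP1 abundance in whole-ovary protein.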